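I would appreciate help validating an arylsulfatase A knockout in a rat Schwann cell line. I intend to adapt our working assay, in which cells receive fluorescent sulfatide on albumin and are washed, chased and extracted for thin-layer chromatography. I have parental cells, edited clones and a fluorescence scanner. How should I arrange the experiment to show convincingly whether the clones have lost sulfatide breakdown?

A missing product band is convincing only when the parental band is strong, and your plan could lose signal twice. In arylsulfatase A-deficient mouse astrocytoma cells, albumin delivers just a quarter to a third as much label as FuGENE HD. In human fibroblasts, products appear much more strongly in the medium than in the cells. Start with a pilot to see whether your Schwann cells behave likewise.

1. Prepare subconfluent 35 mm dishes of parental and edited cells for each carrier, with a known deficient control alongside.
2. Load one set with your albumin complex. For each remaining dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to the medium.
3. Incubate for 6 hours at 37 °C, wash, and chase in fresh medium for 18 hours. Check viability, save the medium, and extract the cells.
4. Condition a 2 mL C18 column with 1 mL methanol and 2 × 1 mL water. Apply the medium, wash with 4 × 1 mL of 4 mM hydrochloric acid, and elute with 6 mL chloroform/methanol (1:1).
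5. Dry the eluate and redissolve it in 200 µL of that solvent. Develop medium and cell samples in chloroform/methanol/acetic acid (190:9:1) beside NBD-labeled sulfatide, galactosylceramide and fatty acid.
6. Scan at 473 nm excitation and 537 nm emission. Judge the clones by galactosylceramide, since deficient mouse macrophages and microglia release labeled fatty acid even without the enzyme.

If most parental product is in the medium, use the medium from then on. If much remains in the cells, keep extracting them too. If FuGENE HD harms the cultures or brightens only the undegraded sulfatide, stay with albumin. If it yields more enzyme-dependent product from healthy cultures, use it to validate your clones.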